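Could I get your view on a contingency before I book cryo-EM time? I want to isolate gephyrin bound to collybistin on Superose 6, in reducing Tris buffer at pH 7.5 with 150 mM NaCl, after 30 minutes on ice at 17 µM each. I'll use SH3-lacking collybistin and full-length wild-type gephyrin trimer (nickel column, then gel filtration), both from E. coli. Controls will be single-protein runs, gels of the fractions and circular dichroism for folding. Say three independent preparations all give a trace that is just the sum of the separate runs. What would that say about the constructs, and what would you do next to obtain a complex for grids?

Three additive traces would show reproducibly that no complex survives the column, but all three preparations share the same design, so repetition cannot tell you why.

Some explanations are already unlikely. Removing the SH3 domain should relieve collybistin's autoinhibition, the buffer is mild, and normal circular dichroism would argue against gross misfolding, though not a local defect. If the peaks retain their full areas and the gels agree, you also haven't lost a large complex on the filter.

The mixture in the tube and the sample at the detector do differ, however. You incubate at 17 µM, then dilute the proteins severalfold and separate them for tens of minutes. A complex with micromolar affinity and fast exchange could be well populated on ice and leave almost no trace.

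Your gephyrin also differs from the material collybistin meets in a neuron. It lacks eukaryotic modifications, and you have deliberately selected the trimer, whereas synaptic gephyrin forms larger assemblies through additional E-domain contacts. If stable binding needs those contacts or several adjacent sites, your purification would discard the best-binding material every time. That is a hypothesis, but it is quicker to test than new constructs or another expression host, and simply raising the concentration might not overcome it.

I would therefore read the result as no stable complex with this trimer preparation, leaving the constructs themselves unconvicted. Keep the soluble, earlier-eluting gephyrin oligomers from the preparative column, and compare them with the trimer at equal subunit concentration in one equilibrium binding titration, such as thermophoresis with labelled collybistin.

If the larger species binds better, use it for assembly and isolate that complex. If the trimer binds weakly and the oligomers offer no advantage, mix above the measured dissociation constant and crosslink mildly before gel filtration. If neither binds, move to gephyrin from insect or mammalian cells. Hold off booking the microscope until you have a soluble fraction containing both proteins.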